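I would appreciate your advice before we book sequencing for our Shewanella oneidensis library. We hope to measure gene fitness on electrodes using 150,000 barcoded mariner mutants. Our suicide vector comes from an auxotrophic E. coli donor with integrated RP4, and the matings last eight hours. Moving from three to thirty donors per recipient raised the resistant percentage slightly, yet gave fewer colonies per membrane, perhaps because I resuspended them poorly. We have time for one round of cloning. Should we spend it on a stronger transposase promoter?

I would spend it adding trbK to the delivery vector. A higher percentage with fewer colonies suggests that recipients are disappearing. RP4 normally uses TrbK to shield a new host against further transfer attempts. Standard suicide constructs leave it out, so a crowd of donors can mate a recipient to death. A stronger transposase will not cure this lethal zygosis.

Here is the order I suggest.

First, design a small cassette containing trbK with a promoter and ribosome-binding site suited to Shewanella. It has to cross into the recipient and be expressed there.

Second, make two constructs in parallel. One carries the cassette between the inverted repeats, the arrangement with experimental support. It becomes permanent, however, and could alter electrode fitness or hinder complementation by RP4 mating. The other carries it on the backbone, where it should act only transiently and may not protect enough.

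Third, during that same cloning, remove any CRISPR targets and sites for your strain's restriction enzymes, or arrange to methylate those sites. The cassette is useless if it is destroyed before expression.

Fourth, run these two and your current vector in triplicate at 1:1, 10:1 and 30:1. Give every membrane the same number of Shewanella and eight hours, including some membranes with no E. coli. This pilot matters because the host range of protection is unknown, as is the editing benefit above tenfold excess.

Fifth, omit the donor's supplement when plating, and count all recipients as well as resistant ones. Divide each total by the Shewanella-only total to get survival. Look for a donor-dependent drop that the cassette reverses. Where killing continues, lower the ratio or shorten the incubation. Rank conditions by resistant cells per membrane.

Last, count unique barcodes. If survival is good but diversity still falls short, transposase expression is the next thing to adjust.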